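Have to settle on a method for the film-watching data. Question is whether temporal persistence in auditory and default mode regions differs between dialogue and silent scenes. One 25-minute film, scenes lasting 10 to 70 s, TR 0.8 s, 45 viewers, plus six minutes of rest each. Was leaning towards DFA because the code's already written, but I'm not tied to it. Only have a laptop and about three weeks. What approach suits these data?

I'd use lag-one autocorrelation, pooled within each scene type, as the measure of persistence. Your scenes contain only about 12 to 88 volumes, too few for DFA individually, and joining them can shift the exponent. Autocorrelation needs only neighbouring volumes and runs in minutes on a laptop.

1. Extract time series from a few auditory and default mode parcels chosen in advance. Regress out motion, white matter and CSF signals, and high-pass the whole run at about 0.008 Hz. Avoid low-pass filtering, which inflates persistence.

2. Shift scene labels by about 5 s for haemodynamic delay and drop the first 6 to 8 s of each to limit carry-over. Keep scenes of at least 25 s, and check now that each condition retains roughly three minutes or more.

3. Regress out the mean response to each scene type, then correlate consecutive volumes, using only pairs within the same scene and excluding high-motion frames. Avoid demeaning individual scenes, which biases short ones downwards. Match scene lengths across conditions as far as possible.

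4. Fisher-transform the correlations and compare conditions within viewers, correcting across regions. Also bootstrap over scenes, since all 45 people saw the same film and a few scenes could drive the result.

5. Apply the same scene timings to rest, in six-minute portions. This should give no difference, so it exposes bias from the segmentation.

The main trap is that dialogue drives auditory cortex strongly, and a larger signal relative to thermal noise raises autocorrelation by itself. Repeat the analysis after regressing out the other viewers' average time course. An effect that disappears was probably stimulus-driven.

DFA on joined scenes is a reasonable second measure of short-scale structure. Join equally long pieces in order, ideally about 400 volumes per condition, and fit the same small scales throughout. Compare scene types region by region with each other and with similarly cut rest. Joining can raise task exponents towards resting values, so don't read a difference from the intact run as a scene effect. Film may behave differently, so measure the shift in your data.

If you want a timescale in seconds, fit a decay with a free amplitude to the first five or so lags, which is noisier but less sensitive to white noise. Keep your DFA code for film versus rest too, using matched six-minute sections. Allow a week each for scene labelling and extraction, analysis, and checks.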